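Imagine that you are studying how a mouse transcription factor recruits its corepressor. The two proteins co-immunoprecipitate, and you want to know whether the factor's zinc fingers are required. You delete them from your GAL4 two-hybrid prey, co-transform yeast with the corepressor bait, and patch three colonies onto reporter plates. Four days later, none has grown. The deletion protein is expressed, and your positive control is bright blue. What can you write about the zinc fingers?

You can conclude nothing yet. Real partners sometimes activate reporters in just 5–20% of colonies, and three colonies would then miss them at least half the time. How often this happens is unknown, so measure your intact pair first. Then patch 100 deletion colonies individually, without pooling, alongside 100 of each empty-vector control. Count the viable colonies that grow and turn blue, and compare fractions using Fisher's exact test. Even a small excess indicates interaction if it recurs after retransformation, though you should confirm it by pull-down. Report zero as "not detected", with an upper bound near 3%.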